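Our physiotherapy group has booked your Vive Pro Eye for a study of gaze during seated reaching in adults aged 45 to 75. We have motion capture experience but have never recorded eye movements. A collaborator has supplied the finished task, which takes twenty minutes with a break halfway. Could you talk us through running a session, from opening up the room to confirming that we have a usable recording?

Allow 45 minutes per participant, and rehearse on a colleague with glasses first.

1. Arrive 20 minutes early, start SteamVR and SRanipal, let the headset warm to reduce fogging, clean the lenses and make a test recording. Check any motion capture for infrared interference and synchronisation.
2. Take consent and note eye conditions. Prefer contacts, which track better, or single-vision distance glasses to varifocals.
3. Seat the participant, clear their reach, fit the headset snugly and calibrate. Whenever it goes over glasses, fold its lower rubber flaps down, since frames can push them over the tracker's illuminators unnoticed.
4. Validate on known targets, aiming for under two degrees of error. Otherwise, check flaps and fog, reseat and recalibrate.
5. Record, watching for slippage and nausea. Revalidate after the break, recalibrating if the headset moved.
6. Validate again, then open the file before they leave. Look for both halves, event markers, about 120 samples per second (90 if logged per frame), roughly 90% valid samples and gaze generally reaching targets before the hand.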